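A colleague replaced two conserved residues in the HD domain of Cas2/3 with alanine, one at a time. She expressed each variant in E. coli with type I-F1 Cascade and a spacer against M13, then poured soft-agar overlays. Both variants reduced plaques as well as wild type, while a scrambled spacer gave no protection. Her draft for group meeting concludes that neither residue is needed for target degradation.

The conclusion does not follow, because type I-F1 Cascade can suppress M13 without Cas2/3. Completely inactive variants could have produced these overlays. The scrambled spacer cannot expose this, as it removes binding and degradation together. For now, the draft should say that plaques were reduced and degradation is untested.

She should add a strain containing only Cascade and the targeting crRNA. If it protects equally well, the overlays say nothing even about residual nuclease activity.

The informative experiment is to transform that strain, wild type and both variants with a multicopy plasmid carrying the PAM and fully matched protospacer. A non-target plasmid goes into parallel aliquots. After plating dilutions with inducer and antibiotics for all plasmids, she should divide non-target colonies per microgram by target colonies per microgram, in at least three independent experiments.

Cascade alone will give marked partial interference, so a variant earns credit only for exceeding it. Wild type must also exceed it by clearly more than replicate scatter. Purified proteins can then confirm degradation directly.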